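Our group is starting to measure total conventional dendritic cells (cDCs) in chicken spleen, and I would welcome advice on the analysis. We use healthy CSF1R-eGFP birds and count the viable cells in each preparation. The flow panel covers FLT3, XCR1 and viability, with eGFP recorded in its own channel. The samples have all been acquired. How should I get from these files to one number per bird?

Define your cDCs as the FLT3-high XCR1-positive cluster on a plot of every live singlet, regardless of eGFP. Divide the events in that cluster by live singlet events, and multiply by the viable cells recovered from that bird.

Starting from the reporter seems natural because cDCs express CSF1R. However, the transgene marks only about four-fifths of them, and the remainder display just as much receptor. Look at eGFP last, as a description of the population you have already counted. Report that split for each bird, since the four-fifths figure has limited support.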